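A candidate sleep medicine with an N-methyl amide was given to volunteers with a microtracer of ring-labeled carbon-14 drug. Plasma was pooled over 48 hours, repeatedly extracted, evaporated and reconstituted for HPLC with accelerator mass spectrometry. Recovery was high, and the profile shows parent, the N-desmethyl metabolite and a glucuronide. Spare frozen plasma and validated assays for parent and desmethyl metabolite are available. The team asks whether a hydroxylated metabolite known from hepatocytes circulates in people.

A radioprofile records where the label ended up after both metabolism and sample preparation. Let A be the true exposure to the hydroxylated metabolite and B the exposure to the desmethyl metabolite, in molar units. An N-hydroxymethyl compound can shed formaldehyde while keeping its ring label. If a share x does so at the bench, then:

Observed precursor = A(1 − x)

Observed product = B + Ax

Recovered label = A + B

Because x cancels from the total, recovery says nothing about it. Moreover, A = 0 and x = 1 both give an empty position beside an expected metabolite, whichever detector examines the extract. Separating those cases requires changing the preparation, and the procedure follows from that.

1. Keep untouched frozen aliquots out of the pools, covering all 48 hours.
2. List candidates from incubations, animals and earlier clinical samples, with their breakdown products. The glucuronide hints at a hydroxylated precursor without proving that it circulates.
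3. Make x small, which is the decisive step. Give freshly thawed aliquots one cold protein precipitation, omit drying, and promptly run high-resolution LC-MS alongside the processed extract. Seek every candidate, including shifts of +15.995 and −14.016 Da from parent, and verify retention times and fragments.
4. Compare each metabolite's signal relative to parent. Disappearance after full processing indicates an artifact. Test conversion by putting spiked blank plasma through both routes.
5. Look for the extra term Ax by calculating assay AUC divided by radioprofile AUC over the same interval, for product and parent. A distinctly lower product ratio suggests inflation. Similar ratios still allow conversion that is small or common to both methods.
6. Describe anything seen only in fresh aliquots as circulating but unquantified, and its product as a possible sum. LC-MS responses vary between compounds, so measuring A needs a calibrated, stability-controlled assay.

The algebra is general, but practical support comes from a single drug and supplies no typical x. Until step 3 is done, write "not detected in processed extracts."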